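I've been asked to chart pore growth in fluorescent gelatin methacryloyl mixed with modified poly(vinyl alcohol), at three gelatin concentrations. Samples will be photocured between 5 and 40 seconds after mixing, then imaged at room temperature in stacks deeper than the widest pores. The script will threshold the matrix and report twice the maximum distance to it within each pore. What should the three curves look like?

The obvious fear is that the structure will keep changing under the microscope, but curing fixes it beforehand. What bothers me more is that the script defines a wall as wherever dark meets bright. Whenever an outline is the sole credential, other things that have it get admitted. I remember this from biofilm imaging: after viruses burst some of the cells, mutants that cannot build biofilm still form clumps, which the software accepts as the real thing.

Here the unwanted outlines would belong to matrix droplets left inside pores during coarsening. With a droplet of diameter d centred in a spherical pore of diameter D, the script returns (D − d)/2. So I expect growth, but any curve could sag at later times as droplets appear. I can't predict which concentration, if any, will have them, and I might mistake its sag for slower separation.

Adjusting the threshold won't cure this, as the droplets are properly classed as matrix. I'll scroll through the pores in every condition, label the connected matrix components in 3D, and review by eye those touching the stack edge. Confirmed islands will be counted as pore in a copy, leaving the original for phase fractions. I'll plot both sets of diameters and check the correction by hand. Where droplets merge with walls, I'll report manual wall-to-wall values, marked as such.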